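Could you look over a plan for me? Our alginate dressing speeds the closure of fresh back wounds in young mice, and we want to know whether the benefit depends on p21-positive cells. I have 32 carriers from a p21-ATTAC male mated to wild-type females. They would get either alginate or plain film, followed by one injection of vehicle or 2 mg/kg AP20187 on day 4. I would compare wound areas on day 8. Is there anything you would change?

Wound area can reveal these cells' contribution only if they die while they matter. Your carriers are heterozygous, and one copy probably supplies too little caspase at this dose. Intercross them and use the homozygous quarter, identified by genomic qPCR, for all four groups.

Inject shortly before wounding, because stored mRNA yields p21 from about 90 minutes and day 4 probably comes too late. Compare the dressing's benefit with and without ablation on days 1–3. Results vary between labs, so confirm loss of dermal p21-positive cells at 24 hours before believing a null.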